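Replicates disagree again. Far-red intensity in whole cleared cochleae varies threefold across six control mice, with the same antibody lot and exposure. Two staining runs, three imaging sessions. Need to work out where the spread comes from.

My best bet is staining run, then imaging session or storage time, then clearing or depth differences. I'll plot intensity by run, session and days since clearing, then rescan all six in one sitting, repeating the first at the end after remounting.

- If the spread collapses, it's likely imaging, so I'll standardise laser power, sheet width and orientation, and include a stable fluorescent reference.
- If it follows staining run, I'll use one master mix with equal volumes and times.
- If it's strial and grows with storage, I'll check no-primary controls and image within a week of clearing. The stria can develop far-red fluorescence after one to two weeks in DBE.
- If it worsens with depth, I'll compare autofluorescence. Both channels fading suggests poor clearing, while far-red alone suggests poor penetration. Longer decalcification and dehydration help the former, and longer incubation the latter.

I'll measure background-subtracted signal in matched regions, keeping the stria separate, since subtraction won't remove its local glow. If the spread persists, I'll standardise perfusion and fixation, and fall back on counts or volumes.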